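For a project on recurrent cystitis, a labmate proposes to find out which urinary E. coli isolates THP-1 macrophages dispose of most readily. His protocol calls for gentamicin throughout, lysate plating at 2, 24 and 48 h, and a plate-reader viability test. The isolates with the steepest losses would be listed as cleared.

Two other outcomes could put an isolate on that list. One is destruction of the macrophages, most of which die within a day with at least one uropathogenic strain. He should therefore inspect the monolayers. The other is live exit, which some adherent-invasive E. coli achieve in THP-1 cultures that still read as healthy. His urinary isolates may or may not do this, and lysates cannot tell him.

At the time of fastest loss, he should wash twice with PBS, plate the final wash as a carryover control, and supply 1 mL of drug-free RPMI for 2 h. Plating the pelleted supernatant and a 1% Triton lysate then gives the proportion outside the monolayer.

Each isolate also needs a growth control, by colony count because optical density misses sparse divisions. Spare supernatant, taken at 20 min and gently spun free of macrophages, is plated before and after 2 h at 37 °C. If counts increase, he should try 20 min and confirm detectable release.

With those additions he can go ahead, listing as cleared only declining isolates with little release and intact monolayers.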